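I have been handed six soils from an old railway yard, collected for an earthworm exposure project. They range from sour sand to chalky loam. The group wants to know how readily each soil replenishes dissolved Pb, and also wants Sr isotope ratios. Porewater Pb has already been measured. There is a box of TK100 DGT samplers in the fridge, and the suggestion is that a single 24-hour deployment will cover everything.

Can one resin do both jobs? Reading resupply assumes that the sampler only removes metal, but TK100 gives off protons as it binds cations. That could loosen sorbed Pb and inflate my answer roughly three to ten times. I expect the weakly buffered sand to suffer most, so even the ranking could be wrong. I can't count on chalk to protect the loam, either.

So I need Chelex for Pb, deployed under identical conditions, and I'll keep TK100 for the isotopes.

From each eluate concentration ce and the matching recovery fe, I'll get the bound mass, M = ce(Vlayer + Veluate)/fe. Then cDGT = MΔg/(DAt), using diffusion layer thickness, diffusion coefficient, window area and time. Dividing by porewater Pb gives R. A Chelex R around 0.2 would mean limited resupply.

If TK100 comes out clearly higher, I'll go with Chelex, however tight the replicates and even if both ratios are below 1. Acidification is the likely explanation but is unconfirmed, so I'll also compare pH at the sampler face with bulk pH and measure acid buffering.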